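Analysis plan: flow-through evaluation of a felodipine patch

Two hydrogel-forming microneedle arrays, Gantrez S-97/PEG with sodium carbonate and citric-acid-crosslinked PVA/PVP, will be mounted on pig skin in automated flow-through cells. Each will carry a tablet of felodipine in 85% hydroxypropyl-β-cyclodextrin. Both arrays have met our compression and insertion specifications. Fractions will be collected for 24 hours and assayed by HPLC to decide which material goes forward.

The first endpoint will be intact removal. Tablets rich in this cyclodextrin can cause Gantrez/PEG needles to leave their tips in skin, which neither dry specifications nor collected fractions would reveal. PVA/PVP is expected to hold, but the evidence is limited and qualitative, so both will be checked.

Each hydrogel will be worn for all 24 hours under the felodipine tablet and, in separate cells, under a matched tablet with glucose replacing cyclodextrin. At dismantling, arrays and unwiped skin will be photographed under magnification. Material in a pore will be checked against the corresponding needle before being recorded as drug.

For each cell, tip loss (%) will be calculated as 100 × needles missing tips / needles originally present.

Loss confined to cyclodextrin cells will be read as probable incompatibility, and that hydrogel will be replaced. Loss that also occurs with glucose will prompt a review of curing, swelling and handling. Cumulative permeation will be used to rank only those hydrogel and tablet pairs that come out whole.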